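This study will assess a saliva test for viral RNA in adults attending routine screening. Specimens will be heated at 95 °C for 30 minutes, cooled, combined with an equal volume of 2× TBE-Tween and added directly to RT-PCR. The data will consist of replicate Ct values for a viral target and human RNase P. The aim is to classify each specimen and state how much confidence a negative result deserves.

Unextracted saliva contains particulates that, when resuspended, can raise Ct and conceal a positive, probably by inhibiting the reaction. Mixing just before transfer will therefore be prohibited. Buffered tubes will rest upright at room temperature for a minimum of five minutes before 5 µL of supernatant is added to 15 µL of master mix. Disturbed tubes will rest again.

Because findings vary among laboratories, the benefit will be verified locally. A few dozen negative specimens will be individually spiked before processing with inactivated virus at about a million copies per mL, then assayed in replicate, both mixed and settled. We will report detection rates against a cutoff derived from our standard curve and detection limit. We will also report delay (observed minus expected Ct) and apparent fold loss (2^delay, assuming full efficiency).

RNase P amplification will not be taken to exclude interference, since some settled specimens lose only the viral signal. Interference will be assessed in separately spiked aliquots. A failed spike, or a negative result despite suspected infection, will trigger RNA extraction or swab collection.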